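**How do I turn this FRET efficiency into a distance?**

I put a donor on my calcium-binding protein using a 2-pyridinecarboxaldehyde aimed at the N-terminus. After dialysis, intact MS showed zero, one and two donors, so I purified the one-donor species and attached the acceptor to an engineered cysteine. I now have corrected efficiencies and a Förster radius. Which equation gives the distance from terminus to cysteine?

**Best answer:** Use r = R₀(1/E − 1)^(1/6), but first establish where the donor is. Two donors surviving dialysis reveal another persistent site, so your one-donor fraction may mix positions and give a meaningless distance. This reagent's selectivity varies with the protein, and how often it fails is poorly known. Digest that fraction and locate the dye by tandem MS, searching beyond lysines and the terminus. If placement is mixed or unresolved, compare several reagents on your protein and repeat FRET with one whose label remains N-terminal at measurement time.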